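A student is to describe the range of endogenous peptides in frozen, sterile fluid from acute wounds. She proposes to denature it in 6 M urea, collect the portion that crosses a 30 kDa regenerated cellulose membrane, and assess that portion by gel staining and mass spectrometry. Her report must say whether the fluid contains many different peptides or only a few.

Question 1. Would a nearly empty lane justify answering "only a few"?

It would not. This fluid shows fewer bands and identifications in urea alone than with 0.05% RapiGest or 0.1% trifluoroacetic acid added.

Question 2. How should she prepare it?

She should mix 100 µL with 300 µL of 8 M urea, with RapiGest at 0.05% overall, and allow 30 minutes at room temperature before filtering.

Question 3. What if she has already obtained a sparse urea-only gel?

She should extract another aliquot with RapiGest and base her report on that result.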